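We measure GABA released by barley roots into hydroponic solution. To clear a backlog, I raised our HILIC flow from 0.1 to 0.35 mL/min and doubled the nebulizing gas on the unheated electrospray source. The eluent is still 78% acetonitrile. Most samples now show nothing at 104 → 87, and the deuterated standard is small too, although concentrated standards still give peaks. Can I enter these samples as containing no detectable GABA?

Those entries would suggest that the roots release little GABA when your assay may simply have stopped seeing it. The weak internal standard points to the measurement. With an unheated probe and this much acetonitrile, both of your changes can divert ions from m/z 104 into the acetonitrile adduct at 145.

Run a standard through the column in full scan under the old and new conditions, noting the absolute intensity of each ion. If 145 grows as 104 shrinks, the signal has changed species. Try stronger drying, but do not count on it restoring 104.

If the adduct remains dominant, collect its product spectrum and choose two fragments of GABA itself, avoiding simple acetonitrile loss. Follow the deuterated standard's adduct as well, freeze the source settings and recalibrate on area ratios. Otherwise, return to lower gas and LC flows.

This behavior is not established for every amine, so let spiked hydroponic solution decide between the precursors. Require accuracy within ±20% and a CV of 20% or less at your reporting limit, then rerun the samples.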